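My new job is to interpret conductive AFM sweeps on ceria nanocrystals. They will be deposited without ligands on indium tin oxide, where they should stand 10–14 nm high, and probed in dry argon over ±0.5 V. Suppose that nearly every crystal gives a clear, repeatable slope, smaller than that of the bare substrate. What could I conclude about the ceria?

An organic shell dominating the response would be the standard objection, but these crystals won't have one. The weaker link is assigning a signal to a tiny object with a good conductor directly behind it. A background can masquerade as the object's response, and a steady background repeats just as well as a real signal. Here the conductor is the indium tin oxide, at most 14 nm from my tip. I'd be tempted to say that this is too far for tunnelling, and so might announce conduction in crystals that carry nothing.

Yet on some setups insulating particles show leakage up to roughly 20 nm, for reasons still unknown. Other labs find it gone within a few nanometres, so I can only suspect it for ceria on ours. From these sweeps alone, I could say that current flowed but couldn't be told apart from leakage. That establishes neither conduction nor insulation.

To go further, I'll run a known insulator and a known conductor, vaterite and gold, on the same substrate with the same tip type and settings, at heights from a few nanometres to above 20. For all three materials, I'll plot dI/dV near zero bias against measured tip height. I can attribute a slope to ceria only at heights where vaterite's has sunk into the noise and gold's is still large.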